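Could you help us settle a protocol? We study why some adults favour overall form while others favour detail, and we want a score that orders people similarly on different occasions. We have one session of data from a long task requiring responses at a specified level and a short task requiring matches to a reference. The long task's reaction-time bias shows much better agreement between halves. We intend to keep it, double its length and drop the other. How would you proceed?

I would make matching your leading candidate and postpone the doubling. Agreement between halves can put these tasks in the wrong order for your purpose.

First, set expectations from the instructions participants receive. With a specified level, bias generally correlates only 0.3-0.4 across occasions, even in very long tasks. A temporary state probably shifts both halves together. With undirected matching, 0.6-0.7 is a reasonable expectation for both choices and reaction times. The reaction-time evidence is still slim, and the reason for the contrast is unknown, so test it in your version.

Second, show references briefly and shuffle together about 32 free-choice trials and 32 trials with one correct match. Average the choices, coding global as +1 and local as −1. For the other trials, take the median correct local time minus the median correct global time. Skip accuracy differences and free-choice times, which repeat poorly at this length.

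Third, tabulate directed-task accuracy by level and congruence for each person. Any cell below 0.6 deserves a look for answers at the wrong level.

Fourth, bring everyone back after a week. Convert each session's split-half h into reliability with R = 2h/(1+h), then compute stability = retest r/√(R₁ × R₂). Resample participants with replacement and repeat the calculations for intervals. Expect a wide interval for the short task's R, which is why even the corrected figure cannot serve as a ceiling.

Fifth, decide where extra trials belong. Strong internal agreement with weak retest points to fluctuating states, which doubling will not cure. Weak internal agreement with equal or better retest points to a lasting trait sampled too sparsely, so spend the time there.

Finally, correlate the measures, which you can do today. The two matching scores should agree substantially, while directed bias may be almost unrelated. Avoid substituting one task for the other.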